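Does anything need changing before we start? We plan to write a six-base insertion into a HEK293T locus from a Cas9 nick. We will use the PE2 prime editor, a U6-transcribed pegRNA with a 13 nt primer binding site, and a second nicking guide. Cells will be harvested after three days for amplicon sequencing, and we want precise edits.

Best answer: A short match positioning a reverse transcriptase can be a weakness, if the enzyme prefers another part of the template and tolerates mispairing there.

That apparently happens when LINE-1 ORF2p copies a polyadenylated RNA and starts on the tail. A 13 nt site can then leave only about half of first-strand junctions clean, so sites near 30 nt are the better choice for that enzyme.

The explanation needs a poly(A)-seeking enzyme and a tail for it to find. PE2 uses a different reverse transcriptase, and a U6-transcribed pegRNA is not made with a poly(A) tail. Your 13 nt site is the standard starting length for prime editing. Keep it, transfect as planned, and score precise edits and indels in the usual way.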